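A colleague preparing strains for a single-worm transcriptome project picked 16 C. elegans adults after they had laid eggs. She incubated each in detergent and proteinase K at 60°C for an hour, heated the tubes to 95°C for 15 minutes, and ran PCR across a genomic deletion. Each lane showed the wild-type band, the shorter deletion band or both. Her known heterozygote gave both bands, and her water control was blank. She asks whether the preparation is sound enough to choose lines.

The preparation is sound. Warm digestion becomes a concern when the material wanted from the worm is intact RNA. Transcripts can break down during the incubation while yield stays normal, which is why worms destined for full-length RNA work are bead-milled without predigestion.

Her template, however, is genomic DNA. Detergent and proteinase K release it in good condition for PCR, and the final heating inactivates the protease so that it cannot attack the polymerase. Whatever happened to the RNA in those tubes has no bearing on the bands. The heterozygous control shows that both alleles amplify together, and the blank gives no sign of reagent contamination.

She should score the gel as usual. The longer band alone indicates wild type, both bands indicate a heterozygote, and the shorter band alone indicates a deletion homozygote. She can keep the plates founded by homozygous mothers and confirm their offspring with the same assay. There is no reason to repeat these lyses with a mill or to measure RNA integrity.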